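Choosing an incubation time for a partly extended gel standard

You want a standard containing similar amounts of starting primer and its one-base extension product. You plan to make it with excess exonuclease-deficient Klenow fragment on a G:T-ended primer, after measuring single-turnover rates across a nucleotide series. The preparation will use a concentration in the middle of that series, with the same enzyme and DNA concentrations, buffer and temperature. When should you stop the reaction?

The rate curve is enough to set the time.

Mismatch extension curves can mislead when their midpoints are read as dissociation constants. Fluorescently labelled, exonuclease-deficient T7 polymerase, adding dTTP beyond T:T, has a rate midpoint more than ten times its net Kd on the corresponding dideoxy primer. That would justify an independent binding check before quoting an affinity for Klenow. Here you are only interpolating a rate under the conditions in which it was measured, so affinity never enters the calculation.

1. Fit each time course to P(t) = A[1 − exp(−kt)], where P is the fraction of all primer extended and A is its final value.
2. Fit the rates to k = kmax[N]/(Km + [N]), where [N] is nucleotide concentration. Check that the curve follows the points around your chosen concentration.
3. Calculate k at that concentration, keeping Km and [N] in the same units.
4. Calculate t = −ln(1 − 0.5/A)/k for equal amounts of primer and product. If nearly all the primer reacts, this reduces to 0.69/k.
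5. Bring the solutions to temperature, start a small portion with nucleotide, and quench at that time with EDTA in excess over Mg2+.
6. Check the two bands on a denaturing gel.

If A is 0.5 or less, waiting longer will not reach the target, so check annealing and active enzyme concentration. If the time is too short for hand mixing, pick a lower nucleotide concentration within the series and recalculate. If the bands are unexpectedly uneven, look for a dilution error, a temperature difference or a delayed quench.

Prepare the full batch at the calculated time, without adding a binding experiment.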